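Dear student,

Some adults, asked to find rewards on a grid after a demonstration is hidden, faithfully repeat even the demonstrator's failures. Their reason is unknown, but they remember every location. Averaged with everyone else, they create an impression of general forgetfulness. A marked change in one part becomes a modest change in the whole.

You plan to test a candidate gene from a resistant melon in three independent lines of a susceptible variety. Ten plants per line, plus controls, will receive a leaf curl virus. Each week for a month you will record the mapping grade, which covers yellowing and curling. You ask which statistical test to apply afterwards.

Your grade pools symptoms much as that average pools people. If only yellowing responds, curling will make the gene look feeble. The psychologist can return to individual records, but no test can recover symptoms that you never wrote down.

In Arabidopsis, one gene can suppress yellowing and lower viral load tenfold or more with little effect on curling. Melon might behave similarly, so change the record sheet first. Score each symptom from 1 to 5, and sample young leaves for qPCR. Then compare each line with susceptible controls by a Mann–Whitney test for each symptom, correcting for multiple comparisons. Accept reproducibly reduced virus plus one reduced symptom as resistance, even if no line looks like the donor.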